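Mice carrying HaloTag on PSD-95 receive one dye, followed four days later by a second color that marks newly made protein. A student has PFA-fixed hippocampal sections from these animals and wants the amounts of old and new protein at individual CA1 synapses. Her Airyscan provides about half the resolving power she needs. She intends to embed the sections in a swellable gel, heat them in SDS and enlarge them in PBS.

Her measurements could understate both protein pools, because the preparation can remove labeled molecules.

**1. How could a covalently bound dye escape?**

The bond joins dye to protein, but the protein may be poorly anchored to the gel. Hot SDS or protease can release the two together. How much is lost has not been established.

**2. What should she do instead?**

She should omit softening. After 1 hour in 0.033 mg/ml acryloyl-X in PBS, sections shake for 30 minutes on ice in PBS with 2.7 M acrylamide, 0.2 M sodium acrylate, 0.2 mg/ml bis-acrylamide, 2 mg/ml APS, 2 mg/ml TEMED and 20 µg/ml 4-hydroxy-TEMPO. They gel at 37°C for 1 hour, are trimmed, and receive three 1-hour washes in pure water.

**3. Will water swell them too far?**

Unsoftened sections reach only about twofold in this gel, and PBS would give less. However, experience varies between laboratories, with cracking under other recipes. She should first check one section for damage, landmark spacing and total background-subtracted signal in matched regions before and after swelling.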